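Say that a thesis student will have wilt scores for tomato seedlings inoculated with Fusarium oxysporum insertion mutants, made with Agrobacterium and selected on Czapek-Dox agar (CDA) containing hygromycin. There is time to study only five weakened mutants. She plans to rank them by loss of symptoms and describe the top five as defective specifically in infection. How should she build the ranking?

Start with what enters the collection. Despite being minimal, CDA selection yields some mutants that later barely grow on it. Let f be the frequency of all poor growers, p their chance of scoring as weakened, and h the overall hit rate. Among N mutants there are N × h hits, including N × f × p poor growers, whose share is therefore f × p / h. Whenever p exceeds h, the screen concentrates them.

She should expect growth defects, counting slight and general ones, in somewhat under half her hits, and more often near the top. Yet even a mutant causing no disease can grow normally, so ranking needs a separate growth measurement.

She should raise hits and parent on rich medium as bacteria-free, single-spore cultures, then spot washed conidia (2 μl, 10^7/ml) well apart on potato dextrose agar and unsupplemented, antibiotic-free CDA. After 7 days at 25°C, weakness on CDA alone suggests a nutritional defect, and weakness on both a general one. She should rank the normal growers by symptom loss and take the top five into complementation.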